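Soak dried cellulose before grafting in water

In at least one oven-dried, mercerized (alkali-treated) plant cellulose, a day's stirred soak in water decides whether methyl acrylate grafts with ferrous iron and persulfate. Soaked fiber gains over 80% in mass, against about 2% without the soak. Poor radical grafting invites you to blame oxygen or scavenging by iron. With soaked fiber, however, nitrogen and degassed water add work without improving grafting, and cutting iron to half of equimolar or less lowers it.

Why the soak works is unproven. It could swell the fiber and expose reactive sites, or the stirring could simply wet the powder and break up clumps.

By default, stir 0.5 g of mercerized fiber slowly in 100 mL of water for 24 h at room temperature. Warm that same suspension to 40 °C, add equimolar ferrous ammonium sulfate and potassium persulfate, and stir for 10–15 min. Slowly add distilled methyl acrylate to 0.24 mol/L, and graft at 55–65 °C for 120 min, in air under a condenser. The absolute initiator dose is uncertain; a few millimolar of each salt is a starting guess to adjust by trial. Wash with water, then Soxhlet-extract with acetone for 72 h to remove homopolymer before measuring the dry mass gain.

Soaking is not enough on its own. Grafting falls to about a tenth of the fiber's mass or less at 45 °C, with half the persulfate, or after only 60 min. It also drops sharply with 50 or 125 mL of water.

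The soak's benefit holds for citrus peel cellulose grafted at 55 °C. It is unproven for other celluloses, never-dried fiber and shorter soaks, so treat the full soak as the first thing to try with another fiber. Do not assume that air is harmless with undistilled monomer, in an open beaker, with less initiator, or with a different one.

Once soaked fiber grafts well, you can check whether it needs the extra day. Graft duplicate 0.5 g portions of one dried batch, one pair soaked for 24 h and the other thoroughly dispersed in water just before reaction. Use the same reagents and compare mass gain after extraction. If both pairs graft about equally well, replace the soak with that dispersion step. If the soaked pair grafts clearly better, keep the full 24 h.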